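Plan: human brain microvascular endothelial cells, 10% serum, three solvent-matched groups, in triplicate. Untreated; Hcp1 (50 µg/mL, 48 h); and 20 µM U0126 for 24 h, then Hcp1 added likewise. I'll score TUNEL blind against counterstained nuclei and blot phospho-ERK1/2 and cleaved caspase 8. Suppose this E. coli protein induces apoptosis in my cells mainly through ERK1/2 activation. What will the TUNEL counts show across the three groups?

The third group spends 72 hours in U0126, and ERK1/2 also supports endothelial survival, so the inhibitor could cause some death itself. To hide the rescue, however, it would have to kill about as many cells as it saves. That is unlikely in 10% serum, where survival signalling through PI3K/Akt continues and MEK inhibition mainly slows proliferation. Scoring TUNEL as a fraction of nuclei allows for the lower cell number. Any modest toxicity would make the protection look smaller and could not create it.

Untreated cells should therefore show low TUNEL positivity, roughly a few percent. Hcp1 alone should give the highest value, clearly above baseline. U0126 plus Hcp1 should fall well below Hcp1 alone and towards the untreated level, probably remaining somewhat above it. That remainder should not be taken as a precise measure of ERK-independent death.

On the blots, phospho-ERK1/2 should rise with Hcp1 and be suppressed by U0126, while cleaved caspase 8 should follow the TUNEL pattern if it lies downstream of ERK1/2.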